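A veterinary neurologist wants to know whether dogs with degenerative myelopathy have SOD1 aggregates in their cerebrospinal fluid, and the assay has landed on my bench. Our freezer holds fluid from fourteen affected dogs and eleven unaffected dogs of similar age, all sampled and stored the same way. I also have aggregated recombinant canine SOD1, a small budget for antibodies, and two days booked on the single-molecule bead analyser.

The standard move would be to put one monoclonal on both sides of the sandwich and pick whichever shines on recombinant aggregates, but normal SOD1 is a stable dimer. One subunit could bind the bead and the other the detector, making healthy dogs read high. Testing on aggregates alone would never reveal that.

My money should therefore go on a capture antibody indifferent to folding and a detector for a site hidden in native SOD1. I must check that both recognise the dog protein.

On the first day I will split all twenty-five samples between that pair and the same-antibody pair, then plot affected dogs, unaffected dogs and blanks side by side. The winner must distinguish the groups while keeping unaffected dogs near the blank. A weaker signal is an acceptable price. On the second day I can adjust its concentrations for signal-to-blank ratio and range.

I am borrowing this reasoning from p53, and it may fail in canine fluid. Even good separation could reflect unfolded monomers, so I will follow up with pull-down and super-resolution imaging, looking for clusters larger than denatured monomer gives.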